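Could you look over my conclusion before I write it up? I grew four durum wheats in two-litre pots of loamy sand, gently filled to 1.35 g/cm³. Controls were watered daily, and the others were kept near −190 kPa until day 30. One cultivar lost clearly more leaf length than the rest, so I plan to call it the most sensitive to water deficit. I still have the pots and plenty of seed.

Your durum may be reacting to hard soil. Despite gentle filling, loamy sand can reach about 1 MPa at that dryness, and less than that stunts wheat with plentiful water. Check both treatments with a 2 mm, 30° cone penetrometer. Then raise all four in sand columns standing in nutrient solution, with the water table 30 cm down. Put 17 kg on a 14 cm surface disc, giving controls foam dummies. If stressed-to-control leaf length ratios single out the same cultivar, that indirectly supports root impedance. Until then, write "sensitive to moderate soil drying, with sensitivity to water deficit unproven."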